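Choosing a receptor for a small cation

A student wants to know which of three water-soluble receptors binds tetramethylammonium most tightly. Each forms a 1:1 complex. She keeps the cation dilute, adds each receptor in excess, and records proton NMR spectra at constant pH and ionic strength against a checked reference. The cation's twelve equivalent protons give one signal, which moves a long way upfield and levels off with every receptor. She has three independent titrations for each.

An NMR affinity ranking can depend on the choice of signal when a molecule has several distinct protons that give different apparent dissociation constants, or when different molecules must be followed through unlike probes. Such data call for comparing the protons, fitting a shared constant where justified, and testing the order without each one.

Here the observed molecule has just one resonance, and that same resonance reports on all three receptors. There is no choice of probe to make and nothing to pool, so the ordinary single-curve analysis is appropriate.

Fit each titration to δ = δ₀ + Δδmax·L/(Kd + L), where L is the receptor concentration, δ₀ is the shift of the free cation, and Δδmax is the change on complete binding. If Kd turns out to be near the cation concentration, use the quadratic binding equation to allow for receptor depletion. Because the curves level off, they constrain both Kd and Δδmax.

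Calculate confidence intervals from the independent titrations and rank the receptors from lowest Kd to highest, leaving unresolved any pair whose difference is within its uncertainty.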